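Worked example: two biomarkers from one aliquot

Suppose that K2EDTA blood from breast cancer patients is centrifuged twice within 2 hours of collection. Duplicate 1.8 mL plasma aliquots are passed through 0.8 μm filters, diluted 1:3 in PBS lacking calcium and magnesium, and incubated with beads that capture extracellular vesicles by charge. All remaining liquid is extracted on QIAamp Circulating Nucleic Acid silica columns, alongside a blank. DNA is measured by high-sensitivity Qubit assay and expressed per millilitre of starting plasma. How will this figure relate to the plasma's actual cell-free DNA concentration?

Your EDTA suppresses nucleases, and PBS without calcium or magnesium keeps them suppressed. Prompt double centrifugation limits leukocyte DNA, while nucleosome-sized fragments pass easily through a 0.8 μm filter, apart from a little retained liquid.

The beads deserve most thought, because a surface that attracts negatively charged vesicles could also bind DNA. However, most cell-free DNA is wrapped around histones, and it competes at physiological salt with phosphate and roughly a millionfold greater mass of plasma protein. Vesicle-associated DNA will be removed, but is usually a minority. I would expect modest loss and no fragmentation, although a high-capacity, strong anion exchanger could remove substantially more.

Dilution itself loses nothing because you extract all the liquid. It does give you 5.4–7.2 mL, depending on what 1:3 means, which exceeds the standard 5 mL protocol, so scale the lysis and binding buffers accordingly. Column recovery will still be incomplete, especially for very short fragments.

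The kit's carrier RNA can also contribute a little Qubit signal. The double-stranded DNA assay discriminates strongly against it, so it matters mainly in low-yield samples, and a blank containing the same carrier will measure it.

Your blank-corrected figure should therefore track the actual concentration and sit somewhat below it, much as a direct plasma extraction would. A rough expectation is 60–90% recovery. Calculate it as eluate concentration times eluate volume, divided by 1.8 mL. Since the bead chemistry is the main uncertainty, compare a few paired aliquots with and without beads before treating the two methods as interchangeable.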